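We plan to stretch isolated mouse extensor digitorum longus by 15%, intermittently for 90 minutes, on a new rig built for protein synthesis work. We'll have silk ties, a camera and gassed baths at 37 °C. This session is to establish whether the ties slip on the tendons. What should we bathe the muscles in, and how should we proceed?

Working tissue in an artificial fluid does raise the question of supplies, since a shortage can pass for unresponsiveness. Erwinia bacteria, for instance, fail to repel fly larvae on plain agar, probably lacking nutrients to make the cue. Likewise, Krebs-Henseleit buffer can conceal the stretch-induced synthesis seen in high-glucose DMEM, even while mTOR signaling rises.

That may well happen in your muscles, but it only misleads if the answer depends on new protein. A knot's grip on a tendon doesn't.

Use ordinary Krebs-Henseleit with glucose. Set about 13.5 mN passive tension, mark each tendon beside its tie, and film the marks throughout the protocol.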